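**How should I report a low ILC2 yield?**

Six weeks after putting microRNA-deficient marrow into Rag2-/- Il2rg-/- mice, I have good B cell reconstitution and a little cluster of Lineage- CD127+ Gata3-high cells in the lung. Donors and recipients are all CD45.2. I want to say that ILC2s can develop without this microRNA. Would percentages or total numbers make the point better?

Require ST2 and CD25 before reporting either, and stain identically conditioned, untransplanted hosts alongside. These mice can have their own Gata3-high lung cells lacking both markers, which could explain your entire cluster despite good engraftment. Not all labs find them, so test your colony.

Within Lineage- CD127+ Gata3-high RORγt- cells, the ST2+ CD25+ gate should be essentially blank without marrow and populated with wild-type marrow. Then report numbers and percentages. A clear excess over background supports your claim. Cells missing those markers remain inconclusive until donor labeling or genotyping identifies their origin.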